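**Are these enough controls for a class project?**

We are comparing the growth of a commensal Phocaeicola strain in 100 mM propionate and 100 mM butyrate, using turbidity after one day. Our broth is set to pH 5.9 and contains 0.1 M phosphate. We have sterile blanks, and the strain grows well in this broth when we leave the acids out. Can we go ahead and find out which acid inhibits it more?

**Best answer**

Checking one strong buffer without acid is customary, but it misses what the two do together. An otherwise harmless buffer can amplify or even reverse an acid's effect.

Grow three independent cultures with each acid, and with none, at 0, 10, 50 and 100 mM phosphate, all starting at pH 5.9. Divide blank-corrected turbidity by the acid-free value at matching phosphate. Use the weakest buffer holding pH within 0.3 units. If the ratios vary with phosphate, report each with its final pH. Evidence across strains is thin, so let this series decide for yours.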